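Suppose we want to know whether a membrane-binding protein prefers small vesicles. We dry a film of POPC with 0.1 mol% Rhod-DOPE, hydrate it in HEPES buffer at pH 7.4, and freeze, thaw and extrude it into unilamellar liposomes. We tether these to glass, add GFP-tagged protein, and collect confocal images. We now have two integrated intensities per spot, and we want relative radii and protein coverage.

Use rhodamine as your measure of membrane area, in the ordinary way. After subtracting background, calculate relative radius as r₂/r₁ = √(I₂/I₁), and divide GFP by rhodamine to obtain relative coverage. Then plot coverage against radius. If coverage rises toward the small end, the protein favours smaller vesicles.

Some of you will remember that this same dye can mislead us. When it is premixed into ionizable-lipid mRNA nanoparticles, its brightness grows with volume. The probable reason is that the lipid becomes cationic in the acidic mixing buffer and carries the anionic dye into the core along with the RNA. In those particles, cargo divided by rhodamine hardly changes with size, and you would choose a labelled PEG-lipid to report area.

But look at what we made. Each liposome is one POPC bilayer surrounding water. There is no cationic lipid to capture the dye and no lipid-filled interior to hold it. The dye stays in the membrane, so a vesicle with twice the radius is about four times as bright, and the usual analysis stands.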